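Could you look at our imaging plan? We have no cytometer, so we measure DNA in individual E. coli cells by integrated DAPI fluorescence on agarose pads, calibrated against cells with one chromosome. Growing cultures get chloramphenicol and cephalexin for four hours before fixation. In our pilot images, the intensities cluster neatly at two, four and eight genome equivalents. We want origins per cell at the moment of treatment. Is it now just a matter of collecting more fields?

Change the drug before collecting more images. Under chloramphenicol, protein synthesis stops almost at once, but cells nearing initiation can still fire, for longer than rifampicin would allow. Continued transcription near the origin is the likely, unproven reason. These cells finish in the next neat cluster, and a microscope records their extra DNA just as a cytometer would.

1. Dose growing cultures simultaneously with 300 µg/ml rifampicin and 36 µg/ml cephalexin.
2. Fix at about four hours, confirming with a second time point that the intensity distribution has settled.
3. Sum fluorescence over each whole cell and assign its chromosome number. Total chromosomes divided by total cells estimates mean origins.
4. Give part of one culture 200 µg/ml chloramphenicol with cephalexin instead, and image it identically. Not every lab finds the same drug difference, so use the ratio of the means to measure yours.

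Assuming replication finished and division stopped, your pilot provides an upper bound. It may overshoot by around a quarter, but that figure is too dependent on conditions to use as a correction.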